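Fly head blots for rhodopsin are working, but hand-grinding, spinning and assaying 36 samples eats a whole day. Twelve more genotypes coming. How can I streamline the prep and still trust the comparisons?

I would homogenise a fixed number of heads directly in SDS sample buffer and drop the protein assay. Heads from matched flies are consistent enough to load by count, and a total protein stain will correct the remaining variation.

1. Collect flies matched for age, sex and light exposure, freeze them in liquid nitrogen and store them at minus 80 °C until you have a full set.
2. Vortex the frozen tubes to snap off the heads, then count ten per sample on a surface chilled with dry ice. Keep three independent collections per genotype.
3. Add 100 µl of reducing Laemmli buffer and a few steel or zirconia beads, and run the tubes together in a bead mill for two 30 second bursts. Without a mill, a motorised pestle takes about 20 seconds per tube.
4. Leave them for 15 to 30 minutes at room temperature or 37 °C. Do not boil, because rhodopsin aggregates.
5. Spin the whole batch for two minutes to settle foam and cuticle, then load about 5 µl, or half a head. Freeze the rest in aliquots.
6. Image a total protein stain before blocking and normalise to that.

Before switching, run the old and new preps side by side on your control and a genotype known to have low rhodopsin. Include a twofold dilution series from about two heads down to one sixteenth, since Rh1 is abundant and saturates easily. If the genotype ratio agrees and your load is in the linear range, go ahead. If the ratios differ and your old buffer lacks detergent, blot its pellet and supernatant in matched volumes, since even a gentle spin may remove a different share of rhodopsin in each genotype. If replicates scatter, look for intact heads and grind longer.

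Put the same pooled control extract on every gel, and spread each genotype's replicates across gels so that transfer differences cannot mimic a phenotype.

Check the new genotypes for small or degenerating eyes, because neither head count nor total protein corrects for lost retina. For those, use newly eclosed flies and also probe a photoreceptor protein such as INAD.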